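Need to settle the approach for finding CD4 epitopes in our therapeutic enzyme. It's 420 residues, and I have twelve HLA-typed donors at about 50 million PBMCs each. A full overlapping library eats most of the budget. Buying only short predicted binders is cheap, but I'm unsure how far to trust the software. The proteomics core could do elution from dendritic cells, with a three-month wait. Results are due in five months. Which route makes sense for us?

I'd buy the overlapping library in an economical format and use prediction only to prioritise. Class II software ranks DR binding reasonably well, but is weaker for DQ and DP and cannot tell you what T cells recognise.

- Order 20-mers overlapping by 12, which gives 51 peptides against 82 for 15-mers offset by five. Small-scale crude material is adequate for screening, leaving money to confirm hits with purified peptide.
- Assuming the donors are unexposed, expand their cells with about five pools for 10 to 14 days, at 1 to 2 µg/ml per peptide, adding IL-2 from day three or four. Naive precursors are too rare for direct ELISpot.
- Spend about 30 million cells per donor on replicate cultures and keep the rest frozen. Restimulate in interferon gamma ELISpot with pools, then individual peptides, including solvent and recall controls.
- Confirm that hits are CD4-dependent and that responding lines recognise whole enzyme on autologous presenting cells, which establishes natural processing.

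Allow a month for synthesis, two for screening and one for confirmation, piloting two donors first. If the quote is still too high, buy 20-mers covering the top 25 or so predicted regions for your donors' alleles and report the gaps. I'd skip elution, since it consumes scarce cells and leaves little time for the T cell testing it still requires.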